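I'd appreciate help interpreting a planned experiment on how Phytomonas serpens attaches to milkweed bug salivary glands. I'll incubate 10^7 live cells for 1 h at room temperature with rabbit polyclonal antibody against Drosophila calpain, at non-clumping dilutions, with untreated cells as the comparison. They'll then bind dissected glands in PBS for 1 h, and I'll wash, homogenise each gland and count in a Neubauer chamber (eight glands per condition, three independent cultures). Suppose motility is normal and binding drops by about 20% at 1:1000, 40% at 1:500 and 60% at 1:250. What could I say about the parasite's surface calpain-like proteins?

Let's put rough numbers on the antibody. If we assume antiserum with about 10 mg/ml IgG, our dilutions give 10 to 40 µg/ml, of which perhaps a few percent is specific. In an assumed 100 µl containing 10^7 cells, that supplies roughly 10^4 to 10^5 specific molecules per parasite, at around 1 to 10 nM. Only some will recognise the parasite's proteins, so a graded response short of saturation is reasonable. An hour should allow substantial binding, while dissociation or shedding during the next hour would tend to weaken inhibition.

Could any rabbit antibody do this? Nonspecific interference would also increase with dose, so the trend alone cannot exclude it. But we have only 0.1 to 0.4% serum, or roughly 70 to 270 nM total IgG. Weak sticking with affinities of tens of micromolar would occupy a few percent of sites at most, whereas nanomolar recognition could occupy a large share. Removing 60% of adhesion would take an unusually strong background interaction. Normal motility and the absence of clumping also argue against simply having fewer capable swimmers. Matched pre-immune serum or normal rabbit IgG at the highest concentration would check this, and we'd expect it to resemble untreated cells.

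Then we have to ask how precisely the antibody identifies the adhesive molecule. Trypanosomatids have calpain-like proteins, making cross-recognition plausible, although a parasite blot and staining of intact cells would strengthen that assignment. An IgG spans roughly 10 to 15 nm, enough to cover an immediate neighbour, so blocking cannot distinguish an adhesin from a protein beside it.

We could say that anti-calpain antibody inhibits gland attachment dose-dependently, by up to about 60%, supporting a contribution from surface calpain-like molecules that it recognises. That falls short of showing that they bind the gland directly or that proteolytic activity is involved.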